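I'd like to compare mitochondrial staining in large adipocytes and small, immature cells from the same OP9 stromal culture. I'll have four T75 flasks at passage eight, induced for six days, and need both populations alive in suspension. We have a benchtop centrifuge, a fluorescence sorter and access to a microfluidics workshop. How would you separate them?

Whichever tool you pick will deliver some material and leave the rest behind. If the lost part differs from the kept part, you get a distorted sample that can still look healthy. Mouse intestine cultured overnight sheds its villi, the tiny projections lining it, and the remaining wall gives plenty of RNA while the responding cells are poured away.

For you, the vulnerable part is the large adipocytes. Skimming would leave them behind and contaminate your supposedly immature pellet. Fluorescence sorting can lose about half at 10 psi, and essentially all above 30 µm at 20 psi.

Some cultures, such as C3H10T1/2, can give floating adipocytes that you just harvest and wash. For reasons nobody has established, day-six OP9 cells pellet at all stages, up to about 40 µm. Confirm this by checking top and bottom against an unspun aliquot. Then ask the workshop for a deterministic lateral displacement array, which sorts gently by size, with 42 µm gaps and a one-fifteenth row shift. Verify a cutoff near 19 µm, feed it stirred, filtered cells, and spin gently to undo the roughly fortyfold dilution.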